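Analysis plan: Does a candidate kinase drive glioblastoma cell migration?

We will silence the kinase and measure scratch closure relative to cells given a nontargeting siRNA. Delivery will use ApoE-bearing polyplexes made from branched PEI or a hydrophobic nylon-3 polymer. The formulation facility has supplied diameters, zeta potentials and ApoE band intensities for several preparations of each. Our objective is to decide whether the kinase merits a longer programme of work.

Delivery will be verified before migration is interpreted, because siRNA that never enters cells would make the kinase appear dispensable.

We will first set aside preparations precoated with polysorbate 80. Although standard for attaching ApoE to solid nanoparticles, this treatment can eliminate polyplex uptake while giving acceptable physical measurements and stronger ApoE bands. Ranking on the facility's data could therefore select an inactive carrier.

Replacement batches will receive ApoE alone, at 12.5 µg/mL for one hour at room temperature, after 30 minutes of complexation. Uptake will be measured by flow cytometry with trypan blue after 24 hours in serum-free medium. Free siRNA and volume-matched uncoated complexes will serve as references.

We anticipate a marginal coating benefit for PEI and a clearer one for nylon-3, although this expectation rests on little evidence. Since silencing may improve less than uptake, kinase transcript levels will determine the final choice.

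Scratch closure will be analysed only for batches with confirmed knockdown. All others will be reported as delivery failures that leave the kinase's role unresolved.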